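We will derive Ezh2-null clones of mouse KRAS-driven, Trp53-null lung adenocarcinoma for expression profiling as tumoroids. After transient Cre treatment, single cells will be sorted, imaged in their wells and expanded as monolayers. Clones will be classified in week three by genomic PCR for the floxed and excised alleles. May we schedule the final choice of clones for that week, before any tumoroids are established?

Mixed colonies would be the usual concern, but imaging each founder cell deals with that.

The applicants do make a call in one culture format and rely on it in another. That goes wrong when the thing scored depends on growth conditions, as the response to Ezh2 loss does. Hox genes rise in null monolayers of this model, yet stay silent in null tumoroids, probably because their promoters retain H3K27me3. Lineage genes such as Foxp2 respond there instead.

These clones may well show that switch. However, they are being classified by their DNA, and an excised allele remains excised in matrix, whichever genes are then transcribed. Repeating the selection in tumoroids would return the same list. I support the schedule: choose clones with the excised band and no floxed band in week three, and proceed.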